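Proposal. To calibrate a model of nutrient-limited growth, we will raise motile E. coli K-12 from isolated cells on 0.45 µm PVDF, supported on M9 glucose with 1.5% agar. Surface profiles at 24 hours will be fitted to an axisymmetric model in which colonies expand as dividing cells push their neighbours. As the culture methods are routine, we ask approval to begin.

Review. The model omits self-propulsion, presumably because the substrate forbids it, yet the specimens are lifted clear of that substrate. A constraint that has been physically bypassed no longer justifies dropping a process from the equations, and the fitted parameters will absorb whatever that process does.

Here the filter lets cells move by flagella regardless of the hard agar below. Colonies will be asymmetric and will differ among replicates. The fit would attribute their spread to growth and pushing, yielding unreliable constants.

Please revise before starting. Because 1.5% agar won't hold these cells still on a membrane, use a ΔfliC strain, which forms reproducible, axially symmetric colonies. Retain its adhesin and matrix genes, whose removal is unnecessary and could change the mechanics. Include a 24-hour pilot beside the wild type, and fit only after confirming that the mutant's height profiles agree across directions.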